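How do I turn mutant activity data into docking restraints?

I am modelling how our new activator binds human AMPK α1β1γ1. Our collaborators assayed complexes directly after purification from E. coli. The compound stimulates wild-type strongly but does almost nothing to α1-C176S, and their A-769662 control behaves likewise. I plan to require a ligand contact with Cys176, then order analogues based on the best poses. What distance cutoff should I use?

These data do not justify a Cys176 restraint at any distance. A-769662 binds between the kinase domain and the β subunit, in a pocket stabilised by phosphorylated β1-Ser108. Wild-type puts that phosphate on a large share of its own molecules during bacterial expression, roughly half or more. C176S does not, although it remains a working enzyme. Your compound could lose its effect for that reason without ever touching the cysteine.

Ask your collaborators for three things before ordering anything.

1. They should blot both proteins for pSer108, pThr172, total α1 and total β1. Expect pSer108 only in wild-type and pThr172 in neither. Support for this pattern is narrow, so it needs checking in their material.
2. They should confirm that A-769662 plus AMP activates the mutant.
3. Above all, they should retest your compound after taking both proteins to matched, plateau phosphorylation at both sites with CaMKK2 and MgATP, ideally verified by mass spectrometry.

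If the difference disappears, drop the restraint. The A-769662 pocket then becomes a sensible docking candidate, though binding there still needs its own evidence.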